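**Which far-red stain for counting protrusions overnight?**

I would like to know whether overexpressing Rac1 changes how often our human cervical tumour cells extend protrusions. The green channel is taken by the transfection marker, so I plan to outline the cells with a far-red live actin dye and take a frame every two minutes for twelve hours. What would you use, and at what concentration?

**Best answer:** Choose SiR-XActin. The obvious candidate, SiR-actin, makes live HeLa cells bleb and form actin aggregates within six hours, even at 100 nM, and verapamil makes this worse. At 500 nM it slows their migration too. Assume the same risk for your cells, where dye-induced blebs could end up in your protrusion count. SiR-XActin largely avoids those problems in HeLa. For your overnight film, put 1 µM in the medium about two hours beforehand, skip verapamil, and leave the dye on throughout.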